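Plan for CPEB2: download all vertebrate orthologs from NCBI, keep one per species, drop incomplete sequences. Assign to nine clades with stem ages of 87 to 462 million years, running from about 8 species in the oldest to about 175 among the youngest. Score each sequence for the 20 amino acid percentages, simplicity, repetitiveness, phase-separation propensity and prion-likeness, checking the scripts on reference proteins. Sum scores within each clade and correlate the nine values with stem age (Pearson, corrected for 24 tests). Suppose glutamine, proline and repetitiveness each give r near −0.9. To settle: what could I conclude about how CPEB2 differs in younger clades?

The quantity being correlated is a clade sum, which equals the number of species multiplied by the mean score. Species counts run from about 8 in the oldest clade to about 175 among the youngest, a roughly 22-fold range. If every sequence contained exactly 10% glutamine, those clades would score 80 and 1,750 with no difference in the protein. Real differences in composition among orthologs are likely to be tens of percent, perhaps twofold, so species count will dominate.

All 24 sums will therefore tend to follow the correlation between sample size and stem age. Three features giving nearly the same r is just what that predicts, and most other positive-valued scores should behave similarly. Neither checking the scripts nor correcting for 24 tests removes this effect.

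Uneven sampling would matter much less for means. A mean from 8 species is noisier than one from 175, but does not rise or fall systematically with the count. Shared ancestry would remain a limitation, since the nine clades are not independent observations and stem age is not the age of a living species' protein.

Nothing can be concluded from these correlations about how CPEB2 differs in younger clades. They most likely show that younger clades contributed more sequences. Correlating species count alone with stem age should confirm this by giving an r near −0.9. The analysis should be repeated with clade means or medians, showing the spread within clades, and any remaining trend tested with a phylogenetic model. Glutamine, proline and repetitiveness might then rise, fall or stay level.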